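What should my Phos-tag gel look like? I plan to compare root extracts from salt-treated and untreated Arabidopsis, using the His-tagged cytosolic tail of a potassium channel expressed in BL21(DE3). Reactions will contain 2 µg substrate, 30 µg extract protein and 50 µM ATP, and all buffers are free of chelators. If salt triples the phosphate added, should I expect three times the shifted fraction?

Best answer: The usual Phos-tag worry is EDTA stripping metal from the gel, but your buffers contain none. Look instead at the zero your prediction assumes, which depends on a workhorse strain contributing nothing. Established strains have peculiarities that can move a baseline unnoticed. Common laboratory yeast, for instance, has a faulty regulator that raises free heme, so its sensor readings make healthy strains look deficient.

Your expression host could raise the starting level in every lane, making the fold difference too small. Suppose that 0.30 of the substrate starts shifted and the extracts add 0.05 and 0.15. You would see 0.35 and 0.45, and might dismiss a threefold response.

So you can't predict the ratio yet. Substrate from E. coli can already carry phosphate despite having no kinase domain. The bacterium is probably responsible, though the evidence is too thin to say how much to expect. Check whether your purified tail has a Phos-tag band that phosphatase removes. If so, incubate the batch with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂, until that band stops declining. Repurify on Ni-NTA so that leftover enzyme cannot oppose your kinases. Then calculate slow/(slow + fast) at time zero and at the end, and compare the gains.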